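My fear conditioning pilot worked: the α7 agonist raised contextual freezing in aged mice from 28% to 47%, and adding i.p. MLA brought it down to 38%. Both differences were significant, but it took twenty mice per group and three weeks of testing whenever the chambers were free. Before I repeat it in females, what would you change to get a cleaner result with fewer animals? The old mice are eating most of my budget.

I'd work on getting a fuller α7 block first, because that nine-point difference is what drives your sample size. If your standard deviation is around 14 points, 80% power takes about ten mice per group for the 19-point agonist effect, but nearly forty for the partial reversal.

MLA enters the brain poorly and clears quickly, so incomplete block is my best bet. Even 10 mg/kg may leave most receptors free. Compare your current MLA dose with NS-6740, a silent agonist that enters the brain well and desensitizes α7 with little channel opening. Give 10 mg/kg s.c., 10 minutes before the lowest reliably effective agonist dose. Blockade varies between labs, so check brain occupancy by ex vivo radioligand binding if you can, in about four mice per treatment.

Use inexpensive young females, with weaker conditioning to bring control freezing near 30%, and first confirm that they respond to the agonist. Then check tolerability in a few old mice. If reversal stays partial at nearly full occupancy, part of the benefit may not involve α7 channels. Intracerebroventricular MLA would help settle that, but I'd keep the surgery to young animals.

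Next, book the chambers, since testing whenever they were free probably added noise. Run compact cohorts in the same two or three hours each day, with a fixed injection interval and testing 24 hours after training. Balance treatments across cohorts, cages and chambers, and include cohort in the analysis. Handle the mice for three to five days beforehand, and keep shocked animals away from those still waiting. Plot your pilot data by date, time and chamber to see which matters most.

For the aged females, I'd budget 12 to 14 each for vehicle, agonist and agonist plus the better blocker, assuming near-complete reversal, and recalculate from your actual standard deviation. Pilot effects often shrink, so I wouldn't go lower. Specify those two comparisons in advance. Include each blocker alone in the young study, and add that control to the aged one if you need to exclude an independent impairment there.

Estrous staging is unnecessary, but record preshock activity and darting, since females sometimes express fear through movement. If you have NIA funding, check whether you qualify for its aged rodent colony before ordering.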